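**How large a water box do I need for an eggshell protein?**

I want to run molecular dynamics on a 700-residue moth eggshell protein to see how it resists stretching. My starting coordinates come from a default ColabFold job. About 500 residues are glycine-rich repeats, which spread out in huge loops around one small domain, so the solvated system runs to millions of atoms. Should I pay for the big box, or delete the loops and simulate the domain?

Check the starting model before choosing, because both the box size and the stretching response depend on those loops. ColabFold's MMseqs2 search can align almost nothing to low-complexity repeats, and AlphaFold2 then tends to leave them extended. An ordinary simulation is unlikely to fold 500 residues for you.

Tally the non-gap entries at each query position in your alignment. If the repeats are sparsely covered, run the whole unmasked sequence through Jackhmmer against UniRef90, small BFD and MGnify. This can return hundreds of times more hits. Merge them, filter initially at 50% query coverage and 20% identity, and make sure the repeats are now deeper. Then build five Amber-relaxed models using eight ensemble passes.

If independent runs converge on a fold, size the box around it, with room for pulling, and state that it depends on the alignment. The approach is lightly tested and repeat solenoids can be spurious, so check against diffraction or NMR before trusting calculated forces. If coil persists despite deep coverage, the repeats may really be disordered.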